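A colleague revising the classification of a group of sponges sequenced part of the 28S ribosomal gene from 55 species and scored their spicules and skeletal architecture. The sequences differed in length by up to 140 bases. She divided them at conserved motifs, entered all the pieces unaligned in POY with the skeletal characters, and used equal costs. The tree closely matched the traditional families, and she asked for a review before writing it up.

Rerun the analysis with structurally homologous positions held fixed. Your search could realign the bases for every candidate tree, so the skeletal characters may have produced some of the apparent molecular agreement. Equal costs do not prevent this.

Fit the sequences to secondary-structure templates, first within groups and then between them, and confirm stems through compensatory substitutions. Enter regions that align securely across all species as prealigned, retaining gaps as a fifth state. Give each ambiguous region its own unaligned fragment, joining a variable stem tip to its terminal loop. Insertions in different helices belong in different fragments, or unrelated bases may be matched. Score a helix's presence as one character, and omit the bases of novel helices without counterparts. Then search with equal costs and morphology weighted one.

Compare the result with trees from the fixed sites, all molecular data, and morphology alone. Look especially for strong molecular clades missing from your original tree. That tree will probably be shorter, but freer alignment naturally costs less, so this is no reason to prefer it.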